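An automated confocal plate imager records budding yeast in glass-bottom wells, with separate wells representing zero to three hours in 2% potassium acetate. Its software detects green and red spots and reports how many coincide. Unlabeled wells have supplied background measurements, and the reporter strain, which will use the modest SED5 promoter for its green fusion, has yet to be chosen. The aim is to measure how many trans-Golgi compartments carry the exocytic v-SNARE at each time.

A compartment is counted only when both labels stand out from their surroundings. If N compartments carry the v-SNARE, the expected count, ignoring chance coincidences, is

C = N × g × r,

where g is the probability of green detection and r is the probability of red detection given green. Thus C tracks N only while both probabilities stay high.

With the customary GFP-Snc1 at low expression, starvation leaves almost every cell with diffuse fluorescence. Then g approaches zero, and so does C, whatever N is. Tandem GFP does not rescue it. For unknown reasons, the paralog Snc2 stays bright and punctate. It follows that you should put one GFP on the N-terminus of Snc2, at its own locus under the SED5 promoter.

Similarly, r can fall because starvation lowers Golgi PI4P and releases some peripheral proteins. An integral protein cannot simply detach, so use Drs2-3xmCherry.

Finally, a product cannot reveal which factor fell. Export the fraction of cells with spots in each channel before calculating coincidence. Evidence across strain backgrounds is lacking, so include matched Snc1 wells and inspect Snc2–Drs2 overlap directly.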